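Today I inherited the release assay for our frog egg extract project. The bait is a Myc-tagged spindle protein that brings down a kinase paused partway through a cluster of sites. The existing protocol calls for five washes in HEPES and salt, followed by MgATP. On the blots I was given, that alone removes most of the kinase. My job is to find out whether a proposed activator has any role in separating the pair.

I should reload the beads with ADP before testing the activator. Five washes could have emptied the kinase's pocket, giving ATP immediate access and concealing any control over ADP departure.

I'll start with 10 µM ADP and 10 mM MgCl₂, keep an unloaded portion, and skip further washes. Then I'll time release with buffer, 100 µM ATP, activator, and ATP plus activator. I'm looking for loading to slow ATP-only release and for the activator to reverse that. Even then, I'd need direct ADP dissociation measurements to claim an exchange mechanism.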